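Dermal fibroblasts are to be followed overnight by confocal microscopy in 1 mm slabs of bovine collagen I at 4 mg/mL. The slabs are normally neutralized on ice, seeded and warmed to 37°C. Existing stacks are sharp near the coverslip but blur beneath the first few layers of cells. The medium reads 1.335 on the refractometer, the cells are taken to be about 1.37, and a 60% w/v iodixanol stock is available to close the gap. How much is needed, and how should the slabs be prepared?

Set the collagen without iodixanol, then soak it to about 22% w/v. Both the amount and the order follow from how the specimen forms.

Blur arises when light crosses boundaries between different refractive indices. With c as percent iodixanol, the medium's index is approximately n = 1.335 + 0.0016c. Reaching 1.37 therefore requires c = 0.035/0.0016, or about 22.

The slab, meanwhile, becomes solid because collagen molecules assemble into fibrils. Iodixanol inhibits that assembly, and as little as 3% can keep neutralized collagen liquid at 37°C. The optical requirement is seven times higher, so no useful compromise dose can go into the mix. Gelling ability returns when iodixanol is removed, but the match is then lost. It follows that assembly has to come first.

Iodixanol must then enter by diffusion, which takes roughly t = L²/D for thickness L and diffusivity D. Taking D as about 1 mm² per hour gives one hour for these slabs. The procedure is therefore as follows.

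1. Neutralize the collagen on ice at 1x salt, add cells suspended in iodixanol-free medium, and cast.
2. Hold at 37°C for 30–60 minutes, until the slab is turbid and stays put when tilted.
3. Cover with isotonic medium containing 22% iodixanol. Replace it two or three times, about an hour apart, because the slab's own water dilutes it.
4. Refine the concentration by refractometry and sharpness at depth, and keep it in the imaging bath.

This argument does not establish how existing fibrils tolerate iodixanol, so first make untreated, soaked and premixed gels without cells. Judge them by tilting or rheometry, since matching itself reduces turbidity. Failure of only the premixed gel points to iodixanol. Confirm that the soaked gel lasts overnight, then check fibroblast viability and spreading.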